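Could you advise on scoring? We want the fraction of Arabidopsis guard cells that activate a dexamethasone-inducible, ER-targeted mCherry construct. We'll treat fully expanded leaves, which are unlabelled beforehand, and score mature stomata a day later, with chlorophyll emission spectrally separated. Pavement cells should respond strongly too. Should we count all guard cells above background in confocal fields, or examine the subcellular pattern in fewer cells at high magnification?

Most people would worry about chloroplasts glowing red, but your spectral separation deals with that.

Dim cells beside bright ones also raise the question of whether a label has wandered from its source. In PET tracking, for example, radioactive metal released by dying cells settles in bone and is mistaken for cells that migrated there. Such errors need a route. In roots, ER-targeted mCherry can yield free protein that enters neighbours through plasmodesmata, filling their nuclei and cytoplasm and imitating weak expression.

Mature guard cells, however, have no functional plasmodesmata. Because you induce after they have matured, they cannot have collected the protein earlier either. Their mCherry is their own, whichever compartment holds it. Take your first option: set the background from mock-treated leaves, count every guard cell above it, and calculate the fraction for each plant.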